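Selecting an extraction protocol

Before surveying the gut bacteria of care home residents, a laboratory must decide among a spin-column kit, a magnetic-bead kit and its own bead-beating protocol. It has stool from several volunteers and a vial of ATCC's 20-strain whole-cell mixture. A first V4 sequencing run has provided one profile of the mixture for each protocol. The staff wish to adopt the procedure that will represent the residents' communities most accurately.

It is tempting to adopt the closest match to the label, but this assumes that all the error belongs to the protocol. Some may belong to the mock. In this product, Bacillus can reach about five times its nominal share, depressing everything else, even with protocols that perform well on other material. Cell wall reasoning would predict a shortage of this Gram-positive genus, and the excess remains unexplained. The controls must therefore be tested before the protocols are judged.

Begin with two whole-cell mocks from different suppliers, ideally including one that resembles stool. Extract each at least twice by every protocol. Include blanks and portions of stool from at least three donors, unpooled so that biological variation stays visible. Sequence a matching DNA standard too, although it reveals only errors that follow extraction.

Next, calculate expected shares as cell fraction times 16S copy number, divided by the sum of those products. Obtain observed-to-expected ratios and Bray-Curtis dissimilarities by genus, since exact variants can inflate richness. Before counting a genus as lost, remember that V4 primers can miss Cutibacterium and that Salmonella may appear under its family.

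Now read the pattern, taking 1.5-fold for DNA and threefold for cells as rough tolerances. A protocol that fails both mocks while others pass is suspect. Universal failure directs attention to shared steps. Most importantly, when every protocol severely distorts one mock in the same way and recovers the other, the distorted mock is reported and excluded from ranking. Lysis should never be tuned to its label.

Finally, rank on the interpretable mock, contamination and practicality, confirming that donor differences greatly exceed protocol differences.

These figures have a narrow evidence base, so check anomalies by qPCR and with another lot. Protocols can agree and still share a bias, and success with stool does not validate low-biomass specimens.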